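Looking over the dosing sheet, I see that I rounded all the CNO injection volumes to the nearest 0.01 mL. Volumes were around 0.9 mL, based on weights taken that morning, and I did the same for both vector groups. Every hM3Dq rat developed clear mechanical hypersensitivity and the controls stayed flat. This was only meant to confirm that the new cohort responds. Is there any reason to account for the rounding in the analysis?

No, there's no need to account for it. Rounding to the nearest 0.01 mL changes a 0.9 mL injection by at most 0.005 mL, or about 0.6 percent, which is within ordinary syringe error. You also treated both groups the same way, so it couldn't explain the difference between them. Report the nominal mg/kg dose and go ahead with the cohort, since you have the confirmation you wanted.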